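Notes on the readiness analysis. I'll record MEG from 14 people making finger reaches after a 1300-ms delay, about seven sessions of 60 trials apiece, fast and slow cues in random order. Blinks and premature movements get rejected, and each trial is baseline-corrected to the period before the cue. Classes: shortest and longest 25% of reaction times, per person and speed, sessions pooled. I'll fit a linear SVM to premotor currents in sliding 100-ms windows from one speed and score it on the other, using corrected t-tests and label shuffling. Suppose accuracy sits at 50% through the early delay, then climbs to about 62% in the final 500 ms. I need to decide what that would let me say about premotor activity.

Classification with label shuffling was built for independent, exchangeable examples, and your trials come grouped in sessions. If practice or fatigue shifts reaction times while head position or noise also changes, the classifier could recognise sessions. Testing across speeds wouldn't prevent that, because both speeds share every session.

Your time course argues against it, though. Baseline correction removes steady offsets, and remaining differences in geometry or gain should also show in the early delay, when the cue evokes a response. To supply 12 points of accuracy, a session effect would have to be invisible then, emerge only late and track reaction time substantially. A session-dependent anticipatory ramp could do this, but it is less likely than trial-to-trial readiness and would itself be preparatory activity. Shuffling within sessions is an easy confirmation.

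The method also assumes that each window contains only its own time and place. Zero-phase filtering can smear movement activity backwards, but ordinary low-pass smearing spans tens of milliseconds, far short of 500. Only a strong non-causal high-pass would be a serious concern. Spatial leakage is more real, since premotor estimates include some neighbouring motor activity, and this limits anatomical exclusivity.

You could say that activity estimated in premotor cortex during the last 500 ms of the delay modestly predicts whether the coming reaction will be short or long, through a pattern that generalises across instructed speeds. That supports a readiness state developing before the go-signal. It wouldn't establish that the activity causes faster reactions or is unique to premotor cortex.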